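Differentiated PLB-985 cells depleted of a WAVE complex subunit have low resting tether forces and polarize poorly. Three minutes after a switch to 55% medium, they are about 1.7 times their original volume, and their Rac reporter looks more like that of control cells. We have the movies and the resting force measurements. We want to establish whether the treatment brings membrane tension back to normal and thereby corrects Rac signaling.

Expect tension to stay low. Surface folds in neutrophil-like cells seem to open with almost no added tension, and a low starting value does not imply a larger response.

1. Compare demand with supply. For round cells, the area ratio is 1.7^(2/3), or about 1.4. Neutrophils can roughly double their apparent area, so begin with a predicted force ratio of 1.0.

2. Measure each cell's tether force before dilution and at three minutes, because neither size nor Rac recovery demonstrates tightening. Square the ratio to compare apparent tensions at constant bending rigidity.

3. Run an isotonic exchange to detect handling artifacts, and inhibit Arp2/3 in wild-type cells to demonstrate sensitivity.

4. Gather enough pairs for a confidence interval that could exclude meaningful recovery. Small or fleeting rises may still escape detection.

5. If Rac recovers while force stays low, consider curvature, shape and osmotic side effects. Try confinement, which deforms cells without diluting the medium.

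Findings elsewhere are mixed, so confirm the force response in this line.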